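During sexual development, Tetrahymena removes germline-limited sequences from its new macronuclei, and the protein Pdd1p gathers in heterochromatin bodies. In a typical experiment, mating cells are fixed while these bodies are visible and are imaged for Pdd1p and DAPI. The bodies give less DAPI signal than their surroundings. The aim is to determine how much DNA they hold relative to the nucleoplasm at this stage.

Assess the bodies with an anti-DNA antibody, and support the result with fluorescence in situ hybridization (FISH).

Question 1. Why is a DNA dye insufficient?

Answer. Bodies that look depleted with DAPI label intensely with the antibody, so they probably contain concentrated DNA that binds DAPI poorly. The mechanism is unknown, and another dye could mislead in the same direction.

Question 2. How should the comparison be made?

Answer. Co-stain with anti-Pdd1p and a sequence-independent antibody to double-stranded DNA from a different host species. Define bodies by Pdd1p alone in single confocal sections. Using the same regions for antibody and DAPI, compute (body mean − background) / (nucleoplasm mean − background). Report both ratios, expecting the antibody's to exceed 1 and DAPI's to fall below it.

Question 3. How is the interpretation checked, and how far does it extend?

Answer. The signal should survive RNase but vanish with DNase or omission of the anti-DNA antibody. FISH for a repeated eliminated element, followed by Pdd1p immunostaining, shows whether that DNA lies inside. This evidence is qualitative and establishes neither absolute concentration nor whether excision has occurred.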